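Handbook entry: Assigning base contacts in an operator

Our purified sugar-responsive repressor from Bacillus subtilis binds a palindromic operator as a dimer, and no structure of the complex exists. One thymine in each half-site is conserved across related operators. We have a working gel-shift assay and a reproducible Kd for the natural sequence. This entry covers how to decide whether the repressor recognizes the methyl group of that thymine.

Do not rely on a thymine-to-uracil swap alone. Without the methyl, the complex may rearrange and apparently recover the lost energy, leaving Kd almost unchanged even though the methyl is normally recognized.

1. Order four duplexes with T:A, U:A, C:G or 5-methyl-C:G at the position. The cytosine pair provides a second test of the methyl. Use about 60 base pairs to allow footprinting, and alter only one half-site so that the other is a control.

2. Measure every Kd in replicate, even if uracil does nothing, because that is the result most likely to mislead. If weak complexes dissociate in the gel, use competition against the labeled natural operator.

3. Calculate RT ln[Kd(U)/Kd(T)] and RT ln[Kd(C)/Kd(5-methyl-C)], with RT = 0.59 kcal/mol at 25 °C. Compare each with replicate error, since a twofold ratio is only about 0.4 kcal/mol.

4. Label one end of one strand and footprint the T, U and methylcytosine duplexes with DNase I, free and at saturating repressor. Read the free lanes first, because substitution itself can change cutting. Differences confined to bound lanes indicate an altered complex, which equal gel mobility cannot exclude. Protection of the untouched half-site confirms occupancy.

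5. Read both measurements together, because a Kd describes whichever complex formed. If methylating cytosine restores binding with a normal footprint, recognition is supported. If the uracil footprint is altered, its Kd cannot isolate the native contribution. If neither pair differs, binding stays specific and footprints match, an important contact is unlikely. If both cytosine duplexes lose specific binding, the test is inconclusive, since other groups changed too.

6. Word conclusions cautiously. Evidence for this masking is narrow, its frequency is unknown, and compensation is inferred. DNase I misses some rearrangements and identifies none. Methyls also affect DNA shape, so rescue does not prove contact, particularly at the operator's center.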